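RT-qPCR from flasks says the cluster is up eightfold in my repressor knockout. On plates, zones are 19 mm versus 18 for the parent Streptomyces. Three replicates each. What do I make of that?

You have more transcript in flasks, but no convincing gain in activity on plates, since 1 mm is within ordinary assay scatter. I'd consider these explanations in order:

- The conditions differ, and the parent may already be derepressed on agar. Measure RNA and product from the same cultures. Dense lawns can switch production on, probably through starvation. This may not hold for your strain, so check by comparing both strains at 10³ and 10⁵ spores per plate.
- Zones are insensitive, growing roughly with log concentration, and may reflect another antibiotic. Compare twofold extract dilutions, ideally including a cluster deletion.
- Precursors or export limit production. Try precursor feeding or another medium.

The quickest test is to assay a dilution series of flask supernatants, taken at the RNA time point and a day or two later, corrected for biomass. If those also match, quantify the compound by LC-MS, and check your reference gene stability and no-RT controls.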